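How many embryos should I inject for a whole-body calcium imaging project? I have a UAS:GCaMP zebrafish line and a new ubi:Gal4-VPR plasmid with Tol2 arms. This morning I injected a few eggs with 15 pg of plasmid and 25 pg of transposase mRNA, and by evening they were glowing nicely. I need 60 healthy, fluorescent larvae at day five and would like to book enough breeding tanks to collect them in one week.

**Best answer:** Most people would allow for ordinary injection losses, inject a few hundred eggs, and double that if they came up short. With your mix, expect essentially none to be alive on day five, however many you inject. Change the driver before booking tanks.

Sustained, ubiquitous Gal4-VPR is far more toxic to zebrafish than QF-VPR, which most embryos tolerate at your dose. They share the VPR activation domain, so Gal4's DNA-binding domain is implicated, although the mechanism is unknown. Both light up reporters within hours, so tonight's glow says nothing about survival.

1. Switch to ubi:QF-VPR and put GCaMP under QUAS. The original QF's toxicity came largely from a middle domain that QF-VPR lacks. If you must keep your UAS line, test an inducible or tissue-specific promoter or much lower doses. No safe ubiquitous Gal4-VPR dose is established, and the milder KalTA4 may not help.

2. Pilot 1, 3, 7.5 and 15 pg, with about 100 embryos per condition across three clutches. Keep the 25 pg of transposase mRNA, because Gal4-VPR can look harmless without it. Count normal, deformed and dead larvae through day five.

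3. Include transposase alone and a frameshifted driver with transposase. If both groups stay healthy, excess deaths with the intact driver come from its protein.

4. Choose a tolerated dose at which you can actually record calcium signals.

5. Divide 60 by the fraction of injected embryos that end up healthy and fluorescent, then add a margin. If that fraction were 0.4, you would need 150 and might inject 190. If it is near zero, redesign, since the rare survivors probably express little driver.

The ranking rests on one laboratory's work, though it fits earlier reports of Gal4 toxicity. Expect the direction to hold, and let your pilot set the dose.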